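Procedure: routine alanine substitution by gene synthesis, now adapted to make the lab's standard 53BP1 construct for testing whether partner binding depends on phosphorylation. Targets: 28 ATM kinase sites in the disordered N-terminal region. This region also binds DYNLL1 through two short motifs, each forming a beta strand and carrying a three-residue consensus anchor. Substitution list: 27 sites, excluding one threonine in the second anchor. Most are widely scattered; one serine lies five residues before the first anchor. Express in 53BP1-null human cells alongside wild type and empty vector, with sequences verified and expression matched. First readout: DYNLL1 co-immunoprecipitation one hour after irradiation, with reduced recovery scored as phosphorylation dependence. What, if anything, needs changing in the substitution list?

I want reduced DYNLL1 recovery to mean that phosphates are missing, so I need to check what else differs between mutant and wild type. Sequence verification and matched expression cover construct errors and abundance. The null background removes endogenous 53BP1 that could oligomerise with the mutant and mask a defect, and empty vector defines nonspecific recovery.

Could 27 alanines disrupt the region generally? It is disordered and most sites are widely scattered, so there is no fold to destabilise. The more specific danger is changing a residue that DYNLL1 touches. Sparing the threonine in the second anchor is right for that reason, although it leaves that site untested.

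But the anchor is only part of the binding motif. DYNLL1 takes roughly eight to ten residues into its groove as a beta strand, with the anchor near the C-terminal end. Most of the remaining contacts therefore lie before the anchor. A serine five residues upstream falls at or just within the edge of that footprint, so I cannot treat it like the scattered sites.

Serine to alanine is a small change and may be tolerated. Still, it removes a hydroxyl that could hydrogen bond, and it alters local backbone preferences in a segment that must become a strand. Would the intact second motif compensate? Not necessarily, because the motifs can cooperate in holding DYNLL1 dimers on oligomeric 53BP1, and weakening one could lower recovery through the washes. I have no measurement showing that this happens, but if it did, I would score a direct binding defect as phosphorylation dependence. None of the planned controls would distinguish them, and the ambiguity would be built into our standard construct.

Keeping the serine has a cost, since a phosphate so close to the groove could itself regulate binding. An unchanged result would then speak only for the sites I had mutated. I can cover the spared sites without altering their side chains by comparing irradiated wild type with and without ATM inhibition.

I will remove that serine from the list and synthesise a 26-site mutant, keeping both it and the anchor threonine as wild type. I will include the ATM inhibitor comparison in the first co-immunoprecipitation.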